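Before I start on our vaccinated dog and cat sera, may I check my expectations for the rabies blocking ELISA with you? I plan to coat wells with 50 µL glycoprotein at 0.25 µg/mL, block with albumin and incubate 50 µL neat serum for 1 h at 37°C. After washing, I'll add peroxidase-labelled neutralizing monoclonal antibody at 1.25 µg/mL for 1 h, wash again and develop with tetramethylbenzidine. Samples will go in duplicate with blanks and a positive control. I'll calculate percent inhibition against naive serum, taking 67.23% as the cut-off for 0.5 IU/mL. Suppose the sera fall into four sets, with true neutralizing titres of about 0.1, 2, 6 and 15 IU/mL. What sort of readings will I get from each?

Let's begin with what is in the well. We add 12.5 ng of glycoprotein, roughly 0.2 pmol, and only some of that will stick with its epitope intact. Neat serum gets an hour to occupy those sites before the labelled antibody arrives. We are measuring the sites left free, so once nearly all are covered, extra antibody has little to change.

Does that ceiling fall within our range? We can use the cut-off as an anchor. If 0.5 IU/mL gives 67% inhibition, a simple binding curve puts half-inhibition near 0.24 IU/mL. As rough estimates, it then gives 29% at 0.1 IU/mL, 89% at 2, 96% at 6 and 98% at 15. The real curve may be steeper or level off lower, but either would still crowd the positives together. To spread them well, we would need half-inhibition at several IU/mL, which contradicts the cut-off. With a naive-serum absorbance of 1.5, our top two sets would differ by only about 0.035.

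We should also allow for the monoclonal reporting on one epitope region, while neutralization involves several. Animals with equal titres can therefore block differently. That scatter should seldom overturn a classification four- or fivefold from the threshold, but it can easily swamp a gap of two percentage points.

So we expect the 0.1 IU/mL set to read clearly below the cut-off, very roughly 10–40%, and the other three to read positive and bunch near the ceiling, roughly 85–100%. The 2 IU/mL set may sit a little lower, but 6 and 15 will be practically indistinguishable. Neat serum is fine for pass or fail. To rank or quantify the positives, we should run dilutions such as 1:4, 1:16 and 1:64 in naive serum, interpolate on the sloping part of a reference serum curve, and multiply by the dilution.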